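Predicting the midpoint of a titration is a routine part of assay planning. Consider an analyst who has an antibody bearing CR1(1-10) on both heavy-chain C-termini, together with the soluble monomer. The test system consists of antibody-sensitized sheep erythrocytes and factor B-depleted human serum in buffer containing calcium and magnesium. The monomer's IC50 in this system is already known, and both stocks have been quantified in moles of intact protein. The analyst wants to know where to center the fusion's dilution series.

Center the series on half the monomer's IC50. Counting domains fails in alternative-pathway assays, where such fusions can be about 6 to 12 times as potent as the monomer, probably because both units engage clustered C3b. Without factor B, however, no alternative-pathway convertase can form. Lysis here depends on the classical pathway, in which the two units contribute roughly additively. Titrate both proteins on one plate at the same serum dilution, cover both plateaus, and divide the monomer's IC50 by the fusion's. A value near two is the expected result.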